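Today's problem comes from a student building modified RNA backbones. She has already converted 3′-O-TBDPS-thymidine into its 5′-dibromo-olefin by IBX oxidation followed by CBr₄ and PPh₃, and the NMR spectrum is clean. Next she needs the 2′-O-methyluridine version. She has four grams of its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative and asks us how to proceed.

Ordinarily you would detritylate and repeat the thymidine sequence, but this uridine can give mostly a polar dead end. Uracil may react with the aldehyde, though that is unproven. So benzoylate N3 first, while the trityl still prevents 5′-esterification. Use 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature. Work up, detritylate with 3% trichloroacetic acid and triethylsilane in dichloromethane, purify, and confirm that the imide NH signal is gone. Now oxidize and olefinate, expecting about half to come through those two steps.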